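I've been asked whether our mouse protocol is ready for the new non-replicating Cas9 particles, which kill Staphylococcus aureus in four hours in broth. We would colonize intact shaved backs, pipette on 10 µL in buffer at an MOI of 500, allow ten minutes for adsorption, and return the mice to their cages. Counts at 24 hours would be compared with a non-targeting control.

The protocol allows time for entry, but none for what follows. Anything that a cell must manufacture for itself can fail if the cell shuts down first. Here the manufacturing and killing take hours, and the droplet will be gone in about 15 minutes. We could end up rejecting good particles.

Temperate phage carrying Cas9 can show no killing on skin when applied in liquid at this MOI, probably because drying suppresses expression. Our particles are untested, but they need the same expression, so I don't trust the adsorption pause to protect them.

I'll ask for a pilot before signing off. We'll mix each 10 µL dose into about 40 µL of antimicrobial-free hydrogel, checked for harm to particles and cells, and leave it wet. Targeting and non-targeting particles will each go on in gel and in buffer, which should show whether the vehicle matters. If the gel doesn't stay moist for four hours, every group gets a non-absorbent cover.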